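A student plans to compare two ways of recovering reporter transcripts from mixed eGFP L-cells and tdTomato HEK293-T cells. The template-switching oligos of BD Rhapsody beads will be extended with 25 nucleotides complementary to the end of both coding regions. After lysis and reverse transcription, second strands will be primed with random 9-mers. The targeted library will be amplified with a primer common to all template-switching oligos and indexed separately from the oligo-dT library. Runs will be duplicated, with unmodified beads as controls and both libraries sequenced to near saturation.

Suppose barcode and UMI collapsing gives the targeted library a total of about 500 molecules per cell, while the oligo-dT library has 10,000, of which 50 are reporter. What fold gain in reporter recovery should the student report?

Dividing 500 by 50 gives ten, so let's check what each number counts. The 50 are identified reporter molecules. The 500 are everything carrying a barcode and the template-switching handle, and neither random 9-mers nor a common PCR primer selects for reporter.

Our specificity therefore rests on capture and reverse transcription. Reporter is 0.5% of the oligo-dT library, so other mRNAs outnumber it about 200 to one, before we add ribosomal RNA. Each bead offers roughly millions of oligos, so reporter cannot fill them, and a few paired bases at a 3′ end can prime the wrong RNA. Any template switching adds more background.

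Let's put sizes on this. If oligo-dT recovers roughly 10 to 20% of messages, a cell holds about 50,000 to 100,000 mRNAs, including 250 to 500 reporters. A true count of 500 would require essentially perfect recovery. Meanwhile, mispriming on just 0.5% of the other mRNAs would supply 250 to 500 molecules by itself. Background could easily be most of our total, and sequencing to saturation only counts it more completely.

We therefore can't report a fold gain from these numbers, and the real one is probably well below tenfold. The student should align the targeted reads, count only eGFP or tdTomato UMIs in the matching cells, and divide by the oligo-dT reporter count, checking both against unmodified beads. If 20% of the 500 were reporter, for example, the ratio would be twofold.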